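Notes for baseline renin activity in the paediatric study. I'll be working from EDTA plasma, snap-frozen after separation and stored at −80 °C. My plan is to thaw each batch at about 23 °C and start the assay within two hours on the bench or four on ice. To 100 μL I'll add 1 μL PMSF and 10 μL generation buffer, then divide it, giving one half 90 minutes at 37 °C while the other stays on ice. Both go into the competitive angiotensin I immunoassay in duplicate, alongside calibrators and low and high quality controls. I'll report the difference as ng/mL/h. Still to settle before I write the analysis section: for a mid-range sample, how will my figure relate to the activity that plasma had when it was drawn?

Renin and angiotensinogen keep well at −80 °C, which leaves the wait after thawing. Cold can activate prorenin, but a substantial rise generally takes many hours to days, so four hours on ice should add little. On the bench, renin works slowly, and a mid-range sample will make at most a few ng/mL of angiotensin I in two hours. The substrate pool is equivalent to roughly 1,000 ng/mL or more, so depletion is negligible. Any angiotensin I gained or lost before the split affects both halves and cancels on subtraction. My holding limits are fine.

During generation, EDTA and PMSF protect the product, so it should accumulate almost linearly. I'll divide the warm-minus-cold difference by 1.5 hours and multiply by 1.11 for the added reagents, unless the calibrators receive the same dilution.

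For a mid-range sample, my figure should match the activity the plasma would have given when freshly drawn, within ordinary assay imprecision of roughly 10–15%.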